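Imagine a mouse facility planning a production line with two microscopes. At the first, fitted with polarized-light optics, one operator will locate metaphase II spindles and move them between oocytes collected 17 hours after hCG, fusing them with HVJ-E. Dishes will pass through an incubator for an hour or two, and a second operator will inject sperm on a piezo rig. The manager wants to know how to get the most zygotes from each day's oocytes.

I would send the dishes through that room in the opposite direction. A clear view of the spindle helps you remove it, but this line still has oocytes fusing and recovering before they receive sperm. Under that schedule, some are already in anaphase when the sperm comes, and normal fertilization runs about 20 points lower. Early activation may be the reason for the loss, though that hasn't been shown.

So start at the piezo rig, with intact recipients. Pass each small batch directly into 2.5 µM cytochalasin B for five to ten minutes, take out the spindle, and fuse in the donor's. Don't let a queue form between the stations. It is injection with immediate transfer that keeps fertilization near the rate for injection alone.

Findings vary from one facility to another, so have the manager run the line both ways on several days, with equally aged oocytes and an injection-only dish. Record how many live, and then what share of those show two pronuclei and a second polar body. If the reversed line reliably delivers more, make it permanent.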